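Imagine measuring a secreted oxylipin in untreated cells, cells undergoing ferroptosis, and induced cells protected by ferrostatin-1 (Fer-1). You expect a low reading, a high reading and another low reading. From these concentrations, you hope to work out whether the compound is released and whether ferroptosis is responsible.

An induced reading equals baseline times fold induction. Halving the baseline would therefore disguise a doubling as complete rescue. Fer-1 does reduce basal prostaglandins in Pfa1 fibroblasts at 1 µM over 72 hours. Whether yours respond similarly takes a Fer-1-only group to find out.

Each reading also equals medium content plus production minus removal. Live cells remove many oxylipins, so death could raise readings without added production.

Measure cell-free medium too, and require levels above both it and live-cell supernatant for net release. If your baseline falls, evaluate rescue against Fer-1 alone.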